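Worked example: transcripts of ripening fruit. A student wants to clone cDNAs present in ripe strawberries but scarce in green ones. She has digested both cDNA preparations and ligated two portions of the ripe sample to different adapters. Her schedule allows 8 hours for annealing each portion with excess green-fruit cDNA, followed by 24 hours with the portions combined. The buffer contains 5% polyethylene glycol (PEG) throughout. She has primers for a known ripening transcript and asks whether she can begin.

Libraries of this kind arise from two successive hybridizations. In the first, shared sequences in the tester (ripe fruit) pair with the driver (green fruit), while abundant sequences reanneal faster than rare ones. In the second, the remaining single strands from the two portions meet. The resulting duplexes carry a different adapter at each end, and they alone amplify exponentially.

Trouble comes when the first hybridization is prolonged beyond roughly 18 hours and the buffer is left unchanged. Annealing has then nearly stalled, and there may be no library unless PEG is raised to about 15% for the second step. This student's first step lasts only 8 hours. Enough single strands should remain to pair in the original buffer, so she can follow her schedule as written.

1. Mix about 10 ng of each ligated tester with 600 ng of driver, in separate tubes, each holding 5 µl of hybridization buffer with 5% PEG.
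2. Cover with oil, denature, and hold at 68 °C for 8 hours.
3. Unite the two portions without denaturing again, since melting would undo the subtraction already achieved.
4. Keep the mixture at 68 °C for a further 24 hours.
5. Dilute it, fill in the ends to create the primer sites, and perform nested suppression PCR.
6. Confirm on a gel that product has formed.
7. Compare the product with the starting cDNA by quantitative PCR. The ripening marker should rise, while abundant and rare shared transcripts should settle at similarly low levels without disappearing.

A short first step gives less enrichment than a long one followed by added PEG, but it is a dependable route to a library. Transcripts that are off in green fruit are the likeliest to be recovered, and those that increase only modestly will probably gain less.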